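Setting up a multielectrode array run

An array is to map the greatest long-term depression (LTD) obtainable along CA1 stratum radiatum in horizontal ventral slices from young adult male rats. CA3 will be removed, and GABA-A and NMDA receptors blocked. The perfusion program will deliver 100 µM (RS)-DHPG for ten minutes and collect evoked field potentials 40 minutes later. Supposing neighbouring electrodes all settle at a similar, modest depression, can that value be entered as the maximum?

The telling detail is that the program delivers only 100 µM. That concentration induces roughly half-maximal LTD in this preparation, whether one electrode records it or sixty. All the electrodes share the same bath, so their agreement says nothing about saturation, and a trace that levels off over time does not show a plateau across concentrations.

To correct the run, program ten-minute applications of 0, 10, 30, 100, 300 and 1,000 µM, using a new slice for each and keeping the ventral level consistent. Fill the reservoirs with DHPG freshly dissolved in saline, and check the pH. Calculate the percentage depression at each site, grouping sites by anatomical position across slices. Expect the upper end of the series to give about twice the original value.

At 1 mM, inspect the fibre volleys for stability, and include slices with both mGlu1 and mGlu5 antagonists to confirm that LTD is prevented. If volleys shrink or depression persists under blockade, retest at 300 µM.

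Check that the two strongest treatments agree, fit a variable-slope concentration–response curve for each position, and enter the fitted maxima in the map.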